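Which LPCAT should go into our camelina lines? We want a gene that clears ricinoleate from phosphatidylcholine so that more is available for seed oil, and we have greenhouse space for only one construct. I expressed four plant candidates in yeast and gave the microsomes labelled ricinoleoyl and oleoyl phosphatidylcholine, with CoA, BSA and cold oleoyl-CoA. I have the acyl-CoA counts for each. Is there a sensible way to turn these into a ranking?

Those counts could make you discard your best gene. Yeast thioesterases destroy ricinoleoyl-CoA quickly, despite cold oleoyl-CoA, and BSA shields only the oleoyl product. Nearly all transferred ricinoleate ends up as free acid in the chloroform.

Run that phase on thin-layer plates. For each acyl group, add free acid counts to acyl-CoA counts from the aqueous phase and protein, subtract empty-vector counts, and divide by specific radioactivity. Rank on those totals. Before committing, confirm that the CoA scavenger DTNB, in excess over thiols, nearly abolishes release, which argues against a phospholipase.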